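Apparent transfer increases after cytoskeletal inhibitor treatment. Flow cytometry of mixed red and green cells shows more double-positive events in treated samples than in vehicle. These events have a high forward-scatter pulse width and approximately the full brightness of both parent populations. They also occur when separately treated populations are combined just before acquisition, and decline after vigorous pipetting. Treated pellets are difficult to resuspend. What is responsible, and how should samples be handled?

The extra double positives are almost certainly aggregates of red and green cells passing through the laser together. High pulse width and full brightness in both colours indicate two or more cells, whereas real transfer usually gives a recipient with a small fraction of the donor signal. Their appearance after last-minute mixing and loss on pipetting also argue against transfer or fusion. The inhibitor is probably making cells stickier, possibly helped by DNA released from damaged cells.

Handle treated and vehicle samples identically, as follows:

1. Harvest into cold, calcium- and magnesium-free buffer suited to your cells, with 2 to 5 mM EDTA and 0.5% BSA. If clumps are stringy or viability is low, first use DNase I at about 50 µg/mL for 10 to 15 minutes at room temperature, with magnesium and without EDTA.
2. Spin gently, around 300 g for 3 to 5 minutes, and flick the pellet loose before adding buffer. Skip unnecessary spins, and disperse cells fully before any fixation.
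3. Dilute to about 0.5 to 1 million cells per mL and keep them cold. Just before acquisition, pipette a fixed number of times and pass through a 35 to 40 µm strainer. Doublets pass through the mesh, so you still need gating.
4. Run at a low flow rate. Gate live cells, then singlets on forward-scatter area against height, followed by side-scatter width. Check the gates against treated single-colour controls, because the drug may change cell shape.
5. Include the last-minute mixture for every condition as your background, and score recipients that gain modest donor signal above it.

You can reanalyse the existing files with these singlet gates now. Report the fraction excluded, because heavy clumping may selectively remove the cells that were in contact. If an excess over the mixing control survives, sort and image those events to confirm single cells with internal donor signal. If clumping persists, lower the dose or score transfer by microscopy without harvesting.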